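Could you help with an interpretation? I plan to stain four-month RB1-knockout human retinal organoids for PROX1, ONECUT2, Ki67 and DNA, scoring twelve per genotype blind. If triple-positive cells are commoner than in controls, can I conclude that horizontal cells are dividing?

Your identification rests on two positive signals agreeing in an unfamiliar setting. Agreement proves little when an unexamined population can produce both. Bacterial sugar probes, for instance, stain unintended B cells even when two colours are required, probably because a general sugar receptor binds both versions.

So you could be crediting neurons with another cell's divisions. After RB1 loss, cycling cone precursors stain for PROX1 and can transcribe ONECUT2. Staining can then suggest expansion while single-cell profiles show the horizontal share shrinking.

Replace ONECUT2 with a cone marker on that same section: RXRγ, or CRX or OTX2 if it excludes control neurons. Confirm that it labels the tumor-like cells, as this approach is unbenchmarked. Score Ki67 through z-stacks in PROX1-positive, cone-negative cells, then check any cycling candidates with a VSX2 panel, because progenitors can express PROX1 too.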